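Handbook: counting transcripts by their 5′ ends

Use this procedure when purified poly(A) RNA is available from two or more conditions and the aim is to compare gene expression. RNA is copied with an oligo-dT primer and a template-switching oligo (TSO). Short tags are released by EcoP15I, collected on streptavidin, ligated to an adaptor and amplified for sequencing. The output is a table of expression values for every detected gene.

Reads come from any molecule that survives capture, ligation, PCR and size selection, whether or not it began as a transcript. With biotin on the TSO alone, survivors can include byproducts bearing the oligo-dT primer's sequence. One untested explanation is that reverse transcriptase runs to the primer's free 5′ end and jumps to the TSO, creating something that passes for a tag.

1. **Place 5′ biotin-TEG on both oligos.** This is the key choice, because modifying the primer suppresses those byproducts. Follow the modification with an EcoP15I site and a 20-base dT tract on the primer, and with a handle and an EcoP15I site on the TSO.
2. **Confirm that the handle is unique.** Poly(A)-end pieces will reach the beads but should fall behind in PCR without it. Do not presume a benefit where handles are shared or capture is the sole selection for 5′ ends.
3. **Synthesize the first strand.** Use 100 ng or more of poly(A) RNA and approximately 1.2 µM of each oligo. Hydrolyze the RNA to free the cDNA.
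4. **Perform about three PCR cycles.** EcoP15I needs double-stranded DNA. Retain biotin-TEG on both primers.
5. **Cleave, capture and ligate.** The adaptor needs a degenerate two-base 5′ overhang because cut ends differ.
6. **Enrich the tags.** Prime on the adaptor and TSO handle for about twelve cycles. Isolate the band equal to both adaptors plus about 25 bases to exclude products of other sizes.
7. **Sequence inward from the ligated adaptor.** Reads from the other side would all begin alike.
8. **Inspect a pilot before filtering.** Score the percentage of reads with primer sequence on either strand, since suppression rests on scant qualitative evidence. After changing enzyme or design, test both primer versions on one RNA.
9. **Quantify genes.** Stretch poorly annotated ends over observed peaks, stopping short of same-strand neighbors, or many tags may go unassigned. Divide gene tags by total mapped tags and multiply by a million. Length does not enter, as each molecule supplies one tag.
10. **Cross-check with qRT-PCR.** Favor fold changes over absolute abundance. Counts near internal EcoP15I sites can be off by a factor of about three.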